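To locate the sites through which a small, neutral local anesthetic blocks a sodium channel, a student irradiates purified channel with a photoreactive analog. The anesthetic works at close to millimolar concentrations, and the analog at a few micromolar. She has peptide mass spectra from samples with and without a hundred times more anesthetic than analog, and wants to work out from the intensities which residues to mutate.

The potency gap suggests much tighter probe binding. Labeling follows occupancy, p/(1 + p + a), where p and a are free probe and anesthetic concentrations divided by their dissociation constants. Competition therefore leaves (1 + p)/(1 + p + a), which stays high when p dominates, even at 100-fold excess. So protection promotes a site, and its absence leaves it unresolved.

Without anesthetic, occupancy saturates, so titrate the probe and favor early plateaus with independent structural or functional support. Mutate modeled pockets, allowing one or two helical turns from each adduct. Evidence for missed sites is slim, so check that known sites survive.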